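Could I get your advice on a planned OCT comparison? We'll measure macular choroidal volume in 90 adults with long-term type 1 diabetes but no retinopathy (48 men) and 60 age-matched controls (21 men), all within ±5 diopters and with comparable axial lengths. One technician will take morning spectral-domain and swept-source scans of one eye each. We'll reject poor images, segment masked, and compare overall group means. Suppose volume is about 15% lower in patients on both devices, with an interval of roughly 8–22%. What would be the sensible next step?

The groups differ in sex balance, with 53% men among patients and 35% among controls, and men tend to have somewhat thicker choroids. If the male advantage is roughly 10–15%, that 18-point imbalance would shift the group comparison by only about 2–3%. It would also raise the patients' mean, slightly understating their deficit, so it cannot explain a 15% reduction.

Age, axial length and time of day are already controlled, segmentation is masked, and agreement between devices argues against an instrument artefact. I would accept the finding that macular choroidal volume is lower in these patients despite the absence of retinopathy.

The sensible next step is to write it up, giving the estimate and interval for each device. Include sex with age and axial length in the routine regression, expecting a similar or slightly larger deficit. Then follow the cohort with repeat scans and retinal grading to learn whether the loss progresses and whether low volume predicts who develops retinopathy.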